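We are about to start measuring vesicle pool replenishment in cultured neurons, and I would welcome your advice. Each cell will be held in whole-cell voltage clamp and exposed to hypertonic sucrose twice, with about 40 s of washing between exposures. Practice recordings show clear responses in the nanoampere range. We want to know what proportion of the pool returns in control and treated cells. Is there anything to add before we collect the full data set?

Add a 5 mV hyperpolarization roughly 100 ms before each exposure, and calculate access resistance as that voltage over the peak capacitive current. The first exposure can itself increase this resistance, reducing the second response even when the pool is full again. A twofold increase is a tentative guide, which your own readings should replace. Report both values for each condition. Because the uncorrected charge ratio mixes replenishment with recording error, use it as a relative comparison between conditions, after confirming similar resistance changes and current sizes, rather than as the proportion returned.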